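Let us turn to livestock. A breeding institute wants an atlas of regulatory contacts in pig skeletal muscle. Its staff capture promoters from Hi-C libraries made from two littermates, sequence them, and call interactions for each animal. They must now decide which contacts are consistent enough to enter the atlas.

Notice that each pig was called separately, from sparse counts. One loop can easily land on different fragments. Even with excellent libraries, identical calls range from fewer than one in ten using ChiCMaxima to about one in two using GOTHiC, and the larger share doesn't guarantee truer loops.

So, bait by bait, measure nearest-call distances between animals and let their distribution set your matching allowance, typically 20 kb. You recover more shared contacts but cannot single out enhancers. Laboratories' findings vary, so confirm shared peaks by superimposing the animals' profiles.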